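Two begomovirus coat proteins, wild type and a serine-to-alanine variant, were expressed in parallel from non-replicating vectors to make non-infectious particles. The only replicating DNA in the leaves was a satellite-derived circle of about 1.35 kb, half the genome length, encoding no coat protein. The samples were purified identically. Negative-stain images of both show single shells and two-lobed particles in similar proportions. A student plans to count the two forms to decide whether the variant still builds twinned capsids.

**1. How do the two forms in these images arise?**

Coat protein assembles around single-stranded circles made by the replicon. A half-length circle fits inside one isometric shell, and wild-type begomovirus protein also builds geminates, made of two fused shells, when supplied with DNA of this size. A mixture is therefore expected, with somewhat more singles than geminates. The proper benchmark is the wild type expressed in parallel, since particles from natural infections are almost all geminate.

**2. When would counting pairs mislead, and does that apply here?**

It misleads when full-length DNA is supplied. Two distinct isometric shells can then sit together as a "double", probably because they share one DNA molecule. Even a protein unable to form the geminate interface can make many doubles and band like wild type, so only pairs with a straight, full-width junction can be accepted in those experiments.

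Here the only replicating DNA is half-length, so that source of doubles is absent. An interface-defective protein would be expected to give only singles. The student can count the two-lobed particles as geminates, as planned.

**3. How should the student finish the analysis?**

She should define the two shapes on wild-type images, conceal the sample names, and count well-spread fields. She records geminates (G) and isometric singles (I), keeping overlapping or unclear objects in a separate tally. She then calculates G/(G + I) for each preparation and compares the variant with wild type.

If the counts confirm similar fractions, the substitution is tolerated for geminate assembly under these conditions. Had she found no geminates among n particles, she would have reported an approximate 95% upper limit of 3/n and suspected a defect, given that her control made them. The expectation that defective proteins give only singles rests on few mutants, but she can see in the same images whether the variant's twins look like the control's. No additional experiment is called for.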